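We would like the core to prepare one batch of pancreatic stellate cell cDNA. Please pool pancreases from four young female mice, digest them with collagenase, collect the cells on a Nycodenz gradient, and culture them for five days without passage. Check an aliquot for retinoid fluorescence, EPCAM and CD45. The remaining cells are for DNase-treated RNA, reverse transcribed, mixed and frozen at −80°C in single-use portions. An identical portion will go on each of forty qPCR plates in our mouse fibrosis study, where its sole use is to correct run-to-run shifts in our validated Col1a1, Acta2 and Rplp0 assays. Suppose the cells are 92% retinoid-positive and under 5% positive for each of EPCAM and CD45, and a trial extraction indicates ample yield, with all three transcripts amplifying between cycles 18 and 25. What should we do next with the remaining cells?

A sample used to correct run-to-run shifts must be the same on every plate, amplify reliably in each assay, and last for the whole study. Any doubt about these cells matters only if it threatens one of those properties.

The preparation is not perfectly pure, since 8% of cells lack retinoid fluorescence and a few may be epithelial cells or leukocytes. That would deserve attention if expression were being attributed to stellate cells. Here the cDNA is mixed before it is divided, so any contaminant contributes equally to all forty plates and cancels when they are compared. The use of four young females is harmless for the same reason, because the calibrator need not represent the animals in the fibrosis study.

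Five days in culture will probably have begun to activate the cells, raising Col1a1 and Acta2 above their resting levels. This would distort a quiescent baseline, but no such use is proposed. Abundant transcripts actually help, because very low copy numbers produce sampling noise that a calibrator would pass to every corrected value on its plate. With all three targets appearing between cycles 18 and 25 in validated assays, that noise should be small. DNase treatment limits any genomic contribution, and a remaining trace would again be common to all portions.

Could the material change or run out before the last plate? Degradation would matter, since it would be mistaken for a run shift, but cDNA is stable at −80°C and single-use portions avoid repeated thawing. The trial extraction indicates ample yield. Sorting for greater purity would sacrifice some of that yield, and starting again would cost four more mice, without either making the plates more comparable.

There is good reason to be confident that this batch will do its job. The core should extract and DNase-treat the RNA from the remaining cells, reverse transcribe it, mix the cDNA thoroughly and freeze the single-use portions as proposed.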